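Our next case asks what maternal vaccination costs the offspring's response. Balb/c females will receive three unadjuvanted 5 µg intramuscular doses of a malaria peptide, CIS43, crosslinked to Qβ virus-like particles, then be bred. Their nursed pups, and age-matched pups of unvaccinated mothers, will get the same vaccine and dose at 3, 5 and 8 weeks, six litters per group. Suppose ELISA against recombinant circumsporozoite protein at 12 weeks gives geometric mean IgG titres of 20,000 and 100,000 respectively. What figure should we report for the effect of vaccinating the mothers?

We divide 20,000 by 100,000 and obtain a ratio of 0.2. The mothers will also pass on antibodies against Qβ, so we might wonder whether these, alongside antibodies to the malaria peptide, blunt the pups' response. They may, but that would matter only if we were assigning the suppression to one specificity. We asked what vaccinating the mothers does, and both kinds of antibody are consequences of that vaccination, so both belong in the effect. With a confidence interval calculated from log titres using the litter as the unit, we report that maternal vaccination lowered the offspring's anti-circumsporozoite IgG titre at 12 weeks fivefold, an 80% reduction.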